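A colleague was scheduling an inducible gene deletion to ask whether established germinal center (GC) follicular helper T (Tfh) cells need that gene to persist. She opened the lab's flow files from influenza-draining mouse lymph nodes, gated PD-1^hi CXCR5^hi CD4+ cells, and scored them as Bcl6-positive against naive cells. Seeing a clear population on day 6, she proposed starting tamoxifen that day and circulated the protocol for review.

Equating this Bcl6-positive gate with GC-Tfh is customary, but dates them too early. On day 6, expect no GCs and only intermediate Bcl6, far below the gate's later level. Deleting then would confound formation with maintenance.

She should compare mean Bcl6 intensity in fixed high and intermediate PD-1/CXCR5 gates over time, count GC B cells, and image GL7+ IgD-negative areas. Tamoxifen should start once GCs exist and high-gate Bcl6 clearly exceeds intermediate, probably near day 14. Reports from other groups are mixed, so she should pilot this in her strain.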